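Few measurements answer only to the thing we name them after. When groups differ in something else that moves the number, we can mistake that for the difference we came to study.

Consider lung cells grown in contact with air. You deposit nanoparticles on two cell lines and time their passage. One seems slower at transport. But the lines build very different depths of surface liquid, and the delay possibly reflects a longer journey to the cells.

Or consider asking which gut bacteria attract antibodies, by sequencing the coated and uncoated ones. The score can vary with how unevenly the two fractions were sequenced, even after you trim them to equal size, perhaps because rare variants were already filtered out. In each case, we've standardised the procedure while the samples remain unequal.

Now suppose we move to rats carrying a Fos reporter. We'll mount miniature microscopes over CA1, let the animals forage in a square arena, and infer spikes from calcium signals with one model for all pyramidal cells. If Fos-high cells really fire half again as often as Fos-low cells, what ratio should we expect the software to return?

The single model is our standardised procedure, and firing is what we're after. The hidden variable, like liquid depth or sequencing imbalance, is how much light each spike produces.

Analogy can't tell us which way that goes. We need a particular fact: in mouse slices, Fos-induced CA1 cells give smaller transients per spike, despite similar kinetics and intrinsic electrophysiology. The cause is unknown. If rats share the effect, expect less than 1.5, and even an apparent tie could hide greater or differently patterned firing.

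For rats that remains a suspicion, so test it. Patch neighbouring induced and non-induced cells with the same reporter and indicator, drive counted spikes and bursts, and compare peak and integrated ΔF/F. Then degrade those traces to the miniature microscope's noise level, run the model, and measure the fraction of spikes recovered in each group. Multiply 1.5 by the high-to-low ratio of those fractions to get your prediction.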